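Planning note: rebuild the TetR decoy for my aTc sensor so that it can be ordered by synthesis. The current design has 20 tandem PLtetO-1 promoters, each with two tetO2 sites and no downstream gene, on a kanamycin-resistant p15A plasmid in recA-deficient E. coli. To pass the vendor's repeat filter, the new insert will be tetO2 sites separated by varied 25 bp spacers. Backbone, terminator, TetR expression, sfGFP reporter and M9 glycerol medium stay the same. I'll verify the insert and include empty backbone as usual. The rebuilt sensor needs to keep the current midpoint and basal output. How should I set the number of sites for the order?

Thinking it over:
Twenty promoters with two operators each gives forty sites, so forty is the tempting order. But what I need to preserve is how much TetR the decoy holds in a growing cell, and equal site counts only guarantee that if the old and new sites are equally occupied.

Spacing seems unlikely to spoil things. A 19 bp operator followed by 25 bp of spacer leaves room for each TetR dimer, and binding does not depend strongly on neighbouring dimers. Varied flanks should change affinity only modestly. Plasmid dosage could shift if transcription ran into the p15A origin, but the retained terminator should limit that, and the host and medium are unchanged. The old array might have lost repeats, since slippage does not need RecA, although I have no sign of that and can use its measured behaviour as my target whatever its length.

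What I cannot dismiss is that I am removing twenty strong promoters. Having no downstream gene does not stop them from recruiting RNA polymerase and initiating. Their operators overlap the region polymerase occupies, so it competes with TetR, and transcription from upstream copies may dislodge repressor further along. Under tight repression this may matter little, but as aTc lowers active TetR, the promoters begin firing, precisely where my midpoint is set. Bare operators face no such competition. Forty could therefore hold more TetR than the present array, lowering the midpoint and possibly raising basal output. I cannot calculate a conversion from sequence, and one count may not match both properties.

I will order a short series of 20, 30 and 40 sites and choose by measurement, running their aTc curves beside the current decoy and the usual empty backbone in M9 glycerol. I will keep a version only if both its midpoint and its uninduced fluorescence match within replicate variation. I am moderately confident that this range contains a usable replacement.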